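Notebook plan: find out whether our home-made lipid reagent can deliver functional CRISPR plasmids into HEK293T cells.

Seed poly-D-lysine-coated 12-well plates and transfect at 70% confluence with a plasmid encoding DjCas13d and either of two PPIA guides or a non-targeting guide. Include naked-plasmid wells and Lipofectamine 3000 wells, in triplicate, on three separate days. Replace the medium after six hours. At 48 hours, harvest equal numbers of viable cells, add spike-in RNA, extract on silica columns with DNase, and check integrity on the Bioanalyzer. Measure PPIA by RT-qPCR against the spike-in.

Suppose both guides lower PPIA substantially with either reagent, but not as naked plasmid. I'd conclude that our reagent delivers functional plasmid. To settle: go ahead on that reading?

The proposed conclusion is a narrow one, so the question is whether anything other than delivery and expression of the plasmid could produce a guide-dependent fall in PPIA RNA.

Cas13d can cleave bystander RNA once activated, and an abundant target such as PPIA makes that more likely. This could depress housekeeping transcripts, damage ribosomal RNA and slow growth. However, collateral cleavage itself requires expressed enzyme and a guide that has found its target. It would complicate a claim of selective knockdown, but would still indicate functional delivery. Normalizing equal cell numbers to an external spike-in avoids relying on a vulnerable housekeeping gene, and the Bioanalyzer will reveal gross degradation. The spike-in is unlikely to be cleaved, since extraction buffer denatures the enzyme.

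The home-made lipid could also stress cells and lower PPIA by itself. The non-targeting plasmid delivered with the same reagent shares that exposure, as well as the burden of expressing Cas13d, so a reduction relative to those wells is not readily explained by toxicity. Harvesting viable cells might exclude some of the most heavily transfected ones, but that would tend to understate the effect.

Poly-D-lysine is a polycation that can bind DNA and might assist uptake. The naked-plasmid wells have the same coating, so their lack of response would exclude it as a sufficient explanation. Carried-over plasmid contains only a short guide sequence rather than the PPIA amplicon, and DNase limits both plasmid and genomic contamination. Any remaining genomic signal would tend to hide knockdown. Agreement between two guides, with Lipofectamine confirming that the constructs work, makes an accidental explanation less likely still.

None of these risks undermines the stated reading, so the work should go ahead as planned. A substantial reduction with both guides relative to the matched non-targeting control would show, with high confidence, that the reagent delivers functional plasmid into HEK293T cells.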